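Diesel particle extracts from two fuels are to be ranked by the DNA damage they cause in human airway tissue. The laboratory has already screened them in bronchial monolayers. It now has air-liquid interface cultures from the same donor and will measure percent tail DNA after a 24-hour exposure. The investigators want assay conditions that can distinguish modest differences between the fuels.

These cells have differentiated, which lowers their tolerance for repair inhibitors. Approximately, tail DNA equals baseline plus inhibitor-induced damage plus trapped adduct repair. Omitting inhibitors largely removes the last term. Standard 1 mM hydroxyurea with 10 µM cytarabine inflates the middle term, consuming range that subtraction cannot restore.

It follows that you should titrate downward around 0.25 mM/2.5 µM, supplied basally. Because evidence for that pair is sparse, test each level with vehicle and 0.57 µg/cm² apical benzo[a]pyrene. Keep a nontoxic level that separates them without controls exceeding 20–30%.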